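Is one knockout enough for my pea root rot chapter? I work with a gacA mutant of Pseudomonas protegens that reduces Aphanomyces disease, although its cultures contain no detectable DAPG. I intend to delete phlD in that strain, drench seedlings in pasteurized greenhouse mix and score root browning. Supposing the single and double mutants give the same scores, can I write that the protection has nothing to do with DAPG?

Knocking out phlD and reading unchanged protection as independence is the usual approach, but it leaves the end of the pathway working. PhlD only supplies phloroglucinol. Give that compound to a gacA phlD mutant on agar and it makes DAPG again, provided phlA is present. In potted peas, protection by the GacA-deficient strain survives losing phlD yet weakens without phlA. Phloroglucinol from the surroundings is one possible reason, though poor colonization or a second mutation could also explain it.

Make an in-frame phlA deletion in your gacA parent and put all three strains in the pots. Separately, grow them on potato dextrose agar with 50 µg/mL phloroglucinol, with solvent and phloroglucinol-only controls. Measure DAPG and Aphanomyces inhibition.

If only the phlA deletion weakens protection, and feeding rescues the phlD mutant but not the phlA mutant, suspect an external precursor. Follow up by complementing phlA, comparing root colonization and assaying both compounds in the mix.

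Until you have the phlA comparison, write that DAPG's role is unresolved.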